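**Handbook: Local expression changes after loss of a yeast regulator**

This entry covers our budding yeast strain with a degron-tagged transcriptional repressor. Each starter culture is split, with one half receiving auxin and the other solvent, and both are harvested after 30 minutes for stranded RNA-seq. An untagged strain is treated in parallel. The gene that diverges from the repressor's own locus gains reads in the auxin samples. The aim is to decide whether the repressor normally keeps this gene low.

1. **Use the standard gene-count workflow.** Neighboring genes need special handling after a genomic deletion, which can strip termination signals from either strand and let surviving promoters transcribe into them. Here both halves of each culture have identical DNA, so no terminator has been removed from either side of the comparison.

2. **Confirm depletion by western blot.** The interpretation depends on the protein being largely gone before harvest.

3. **Model starter culture and treatment together.** Pairing the halves keeps variation among cultures from obscuring the response. Supply raw counts, because the software handles normalization itself.

4. **Compare the response with that of the untagged strain.** Auxin can affect expression on its own, so test whether the increase is greater in tagged cells.

5. **Record the fold change and adjusted p-value.** A reproducible rise specific to the tagged strain supports the conclusion that the protein normally keeps this gene's RNA low. Add binding evidence before calling the repression direct, because even fast responses can be secondary.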